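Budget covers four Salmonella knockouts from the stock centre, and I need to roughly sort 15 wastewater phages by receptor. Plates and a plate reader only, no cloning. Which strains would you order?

I'd order these four in one smooth Typhimurium background, ideally a parent you already hold:

- ΔwaaL (rfaL) lacks O antigen, identifying phages that need it.
- ΔwaaG (rfaG) also lacks the outer core, so failure here with growth on ΔwaaL suggests core binding.
- ΔbtuB removes a very common protein receptor, used by many T5-like phages.
- ΔflgK lacks flagellar filaments, whereas ΔfliC can still make them from FljB.

If your isolation host was nonmotile, swap ΔflgK for ΔompC or ΔtolC.

Check that all 15 plaque on the parent before ordering. Then spot tenfold dilutions on each strain, scoring a drop of 100-fold or more as a hit, since neat spots can clear without infection. Use reader growth curves for borderline cases, and leave phages that infect all four unassigned. They may still bind core, since losing O antigen can uncover an alternative protein receptor. If they adsorb worse to ΔwaaG than ΔwaaL, try ΔwaaB later, which lacks a core galactose but keeps O antigen.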